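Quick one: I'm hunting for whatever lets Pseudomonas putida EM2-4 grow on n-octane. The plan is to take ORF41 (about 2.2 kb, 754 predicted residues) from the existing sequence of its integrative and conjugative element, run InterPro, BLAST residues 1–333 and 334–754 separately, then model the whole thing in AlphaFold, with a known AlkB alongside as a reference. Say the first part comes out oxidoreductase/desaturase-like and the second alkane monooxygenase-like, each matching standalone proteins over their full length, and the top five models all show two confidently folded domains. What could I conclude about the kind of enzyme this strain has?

Two halves that each match a complete standalone protein suggest a gene fusion, though I'd briefly wonder whether a sequencing error had joined two neighbours. InterPro, BLAST and AlphaFold would all inherit that mistake. However, the error would have to fall near the junction, remove or bypass the first stop codon, and leave the second gene in frame with no intervening stop. Errors are rare in a reasonably covered bacterial assembly, and they split genes much more readily than they join them. Nothing you describe suggests a poor sequence, so I'd take the reading frame as it stands.

You could conclude that the strain encodes a predicted two-domain fusion enzyme, with an N-terminal oxidoreductase/desaturase-like domain joined to a C-terminal AlkB-like alkane monooxygenase. That differs from the classic standalone AlkB and points to a membrane-bound, non-haem diiron hydroxylase, which would be expected to convert n-octane to 1-octanol. ORF41 would be your leading candidate for the first step in octane use, with its activity and the first domain's role still to be established experimentally.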